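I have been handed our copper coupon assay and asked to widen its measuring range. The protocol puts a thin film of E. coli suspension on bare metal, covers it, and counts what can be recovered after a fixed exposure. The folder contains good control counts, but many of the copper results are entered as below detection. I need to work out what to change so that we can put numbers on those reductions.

The detail that matters is that the copper is solid metal. With a fixed dose of dissolved copper, I would expect extra cells to bind it and protect one another. Applied to metal, that calculation can underestimate killing by two logs or more, possibly because the surface resupplies ions and kills on contact. That mechanism is untested, but my working assumption will be a steady log reduction between 10^5 and 10^9 cfu/mL.

First I must settle the pre-culture. A flask of broth would be an easy source of cells, but liquid-grown cells are less susceptible, and I could mistake that for protection by density. I will use agar throughout and make every suspension in 1/500 nutrient broth.

My measure is R = log10(control count / copper count), with inert controls held for the same time. Expected survivors are density × film volume × 10^(−R). If R were 5, then 0.4 mL at 10^6 cfu/mL would leave four cells, whereas 10^9 would leave 4,000.

Support for constant R is slim, and other labs report mixed results, so I will test 10^7, 10^8 and 10^9 cfu/mL side by side from at least three independent cultures. I will regress R on log10 density and ask whether the slope's confidence interval rules out a half-log change across that span. Empty plates give lower bounds on R. The old folder cannot serve as my comparison, since runs can differ by about a log.

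Should we want a different R, I will choose it from a time course with our own cells and fresh coupons, all handled alike.

I also need recovery to stop the killing. I will try full-strength nutrient broth, comparing a small inoculum's survival in saline, fresh broth and broth pre-incubated with copper.

My report will list the denser inoculum as a modification of the standard and make no claims for other organisms, dry tests or coatings.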